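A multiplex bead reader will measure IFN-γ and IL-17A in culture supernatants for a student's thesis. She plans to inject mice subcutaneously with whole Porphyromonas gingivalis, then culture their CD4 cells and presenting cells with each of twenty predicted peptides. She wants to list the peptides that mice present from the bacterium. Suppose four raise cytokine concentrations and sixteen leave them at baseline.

Every culture depends on whole bacteria having primed the right cells.

**Can she exclude the sixteen?** No. Subcutaneous P. gingivalis priming can leave a naturally presented epitope undetected in mice. The evidence is one epitope, with priming unverified.

**Does the bead reader prevent this?** No. It measures secretion and cannot supply missing responders.

**What should she do instead?** She should immunize with the peptides in adjuvant to expand rare cells, collect supernatants from parallel peptide and killed-bacteria cultures, and list candidates that pass both, since the bacterial culture tests natural processing.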